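Treat a fixed malaria parasite with a DNA-digesting enzyme, and much of its staining by QUMA-1 disappears. This dye is selective for four-stranded RNA in human cells, but taking that on trust in parasites credits RNA with DNA's signal. Any selective tool can acquire extra targets in unfamiliar surroundings.

Worked case.

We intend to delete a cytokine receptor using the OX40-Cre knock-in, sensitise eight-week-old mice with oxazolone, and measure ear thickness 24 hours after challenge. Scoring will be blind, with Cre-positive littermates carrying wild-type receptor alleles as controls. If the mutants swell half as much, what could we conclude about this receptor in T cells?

As with the dye, the attribution depends on a tool's exclusivity in a new setting. Ear swelling, like whole-parasite fluorescence, pools every contribution, so a change in resident skin cells would be assigned to T cells. Littermates cannot separate the two.

OX40-Cre recombines extensively in healthy epidermis and hair follicles. These mice should be considered keratinocyte and T cell knockouts together, and would show only that the receptor matters somewhere among the recombined cells. Repeat the challenge in irradiated Cre-negative hosts, eight to twelve weeks after giving them mutant or control marrow, with chimerism confirmed. A T cell effect should accompany the mutant marrow. Transfer purified T cells to exclude other marrow-derived lineages.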